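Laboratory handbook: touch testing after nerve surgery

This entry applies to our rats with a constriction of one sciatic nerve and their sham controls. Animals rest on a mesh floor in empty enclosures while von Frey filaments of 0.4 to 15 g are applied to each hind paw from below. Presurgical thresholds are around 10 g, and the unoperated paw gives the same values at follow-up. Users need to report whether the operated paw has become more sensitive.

A hurried reader borrowing precautions from facial testing would wrongly discard these results. Rats hand-fed to expose the chin need filaments reaching 40 g, and their uninjured threshold can drift upward. These animals are resting without food.

1. Keep the 15 g series, because baselines lie within it.
2. Step down after withdrawal and up otherwise, because this brackets each paw's threshold.
3. Compare the paws as usual, because the unoperated one has held steady.
4. Report a lower operated threshold as hypersensitivity if shams lack it, because they control for the surgery itself.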